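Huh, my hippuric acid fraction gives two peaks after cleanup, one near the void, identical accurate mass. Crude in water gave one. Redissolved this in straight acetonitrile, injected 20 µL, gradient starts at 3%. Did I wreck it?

No, it's almost certainly fine. Injecting 20 µL of straight acetonitrile into a 3% starting gradient is a classic way to split a polar compound. Some of the hippuric acid rides the solvent plug and emerges near the void, while the rest is retained normally. Your crude gave one peak because it was in water.

Dilute an aliquot tenfold with water or your aqueous mobile phase and inject 20 µL again. You should get one peak at the original retention time. Injecting just 1 to 2 µL of the existing solution is an even quicker check.

For the rest, dry it down and redissolve in starting mobile phase. If it's concentrated and slow to dissolve, wet it with a little methanol first, then add water to bring the organic content to about 5%. Don't quantify from the split run, and if you collected fractions, keep the early one because that is your compound too.

If the early peak survives dilution, rerun the crude. If that now splits as well, the column is probably underequilibrated, so allow at least ten column volumes at 3% between runs and check that the mobile phase contains its acid, typically 0.1% formic. If only the purified fraction splits, leftover base or salt from cleanup may be reducing retention, so acidify it and dilute further.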